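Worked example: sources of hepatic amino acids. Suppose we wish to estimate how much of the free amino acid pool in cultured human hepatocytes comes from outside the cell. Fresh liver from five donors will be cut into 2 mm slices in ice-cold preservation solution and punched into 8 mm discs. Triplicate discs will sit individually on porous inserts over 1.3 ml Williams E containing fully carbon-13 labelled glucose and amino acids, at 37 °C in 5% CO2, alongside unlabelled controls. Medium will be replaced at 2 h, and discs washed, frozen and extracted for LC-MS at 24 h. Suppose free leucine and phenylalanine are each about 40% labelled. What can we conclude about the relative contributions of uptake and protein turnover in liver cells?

I'll start by imagining a hepatocyte in the middle of this disc. In the liver, it sat beside flowing blood. In cold preservation solution, its oxygen demand is low, but once warmed to 37 °C it uses up the local oxygen within minutes, and the nearest surface is a millimetre away. Oxygen penetrates respiring liver only roughly 0.1 to 0.2 mm, which is why cultured slices are usually about 0.25 mm thick. Even with both faces supplied through the insert arrangement, I estimate that three quarters or more of this disc is starved of oxygen.

My cell briefly lives on glycogen, then loses ATP, ion gradients and protein synthesis. Over hours it dies, while its proteases keep releasing unlabelled amino acids. Changing the medium at 2 h does not rescue it. By 24 h, I am extracting a living rim around a largely necrotic core, where label can enter by diffusion through broken membranes.

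Could the released amino acids matter? The disc weighs about 100 mg and contains roughly 15 to 20 mg of protein, holding over 10 µmol of leucine. The medium supplies only about 0.7 µmol. Digesting several percent of that protein would rival the entire labelled supply, so even the surviving cells would take up diluted tracer. Agreement between leucine and phenylalanine does not reassure me, since autolysis releases both.

I therefore cannot conclude that hepatocytes get 40% from uptake and 60% from protein turnover. The figure describes a mostly dying disc, mixing uptake, diffusion, autolysis and washing losses, and the healthy value cannot be recovered from it. I would repeat with slices about 0.2 to 0.25 mm thick, well oxygenated, confirm viability by ATP and cross-sectional histology, and compare tissue enrichment with measured medium enrichment over a time course.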